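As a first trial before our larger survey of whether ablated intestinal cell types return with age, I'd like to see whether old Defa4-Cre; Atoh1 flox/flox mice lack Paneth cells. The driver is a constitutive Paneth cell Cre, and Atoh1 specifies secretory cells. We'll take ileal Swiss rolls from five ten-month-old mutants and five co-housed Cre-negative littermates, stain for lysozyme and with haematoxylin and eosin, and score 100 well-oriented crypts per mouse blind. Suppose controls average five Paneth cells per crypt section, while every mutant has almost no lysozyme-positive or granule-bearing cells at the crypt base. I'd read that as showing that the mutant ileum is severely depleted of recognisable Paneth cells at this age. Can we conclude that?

The claim is that recognisable Paneth cells are severely depleted in the mutant ileum at ten months. It holds if the low count reflects the tissue and not a difference in how well the two genotypes can be scored.

Loss of Atoh1 could reduce lysozyme expression in cells that remain, making immunostaining alone misleading. However, haematoxylin and eosin reveals granules independently of that antigen, and both features are missing. Cells surviving with neither feature would not be recognisable Paneth cells, so their presence would not contradict the claim.

Poor fixation or transient degranulation could also obscure the cells. Yet littermates scored by the same methods show five per crypt section, and a processing accident is very unlikely to strike all five mutants while sparing the controls. Co-housing likewise argues against a separate environmental trigger. Persistent granule loss caused by the genotype would still fall within the stated conclusion.

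Sampling could matter if recombination were patchy or crypt shape altered. Swiss rolls cover a long stretch of ileum, well-oriented crypts expose the base in both groups, and blind scoring limits selection bias. A modest change in crypt size cannot turn five cells into almost none across 100 crypts in every mutant.

Finally, Cre-negative controls do not separate Atoh1 loss from an effect of Cre itself, and one age cannot show whether cells never matured, were lost, or keep arising and being eliminated under the constitutive driver. Those points bear on mechanism and history, whereas the proposed reading describes only the state of these mice at this age.

Given the supposed results, the conclusion is sound: the ten-month-old mutant ileum is severely depleted of recognisable Paneth cells.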